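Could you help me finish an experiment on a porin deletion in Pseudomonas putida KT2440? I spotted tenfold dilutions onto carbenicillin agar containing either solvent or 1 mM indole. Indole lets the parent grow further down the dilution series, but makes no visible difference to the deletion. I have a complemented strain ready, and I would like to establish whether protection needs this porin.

Your priority is to vary indole, because the deletion may have changed how much the cells need. Complementation at 1 mM would reverse either a shift or a true loss, so it cannot settle this alone.

1. Find carbenicillin doses that inhibit all three strains sharply and similarly.
2. Prepare ten plates per strain, covering 0, 0.1, 0.25, 0.5 and 1 mM indole with and without carbenicillin. Enclose them by indole concentration to contain the vapour, and count after 24 hours.
3. Calculate survival S as the carbenicillin count divided by the matching drug-free count. Plot log10[S(indole)/S(no indole)], noting any inhibition by indole alone.
4. If the deletion gains nothing, include 0.05 mM, 2 mM if tolerated, and adjacent carbenicillin doses. Evidence for shifts comes mostly from another species with ampicillin, so yours could go either way.
5. Regrow stray colonies without either compound and retest them for stable resistance.

Repeatable protection at any concentration means the porin is not strictly required. A flat curve that complementation repairs supports a requirement over those concentrations. For now, write that protection was not detected at 1 mM.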